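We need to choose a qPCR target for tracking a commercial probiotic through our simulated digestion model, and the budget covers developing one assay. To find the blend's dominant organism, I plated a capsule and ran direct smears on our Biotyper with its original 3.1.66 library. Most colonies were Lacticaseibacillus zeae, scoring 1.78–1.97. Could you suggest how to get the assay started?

Most people would order primers for L. zeae or its neighbor L. casei, but either could miss your organism. With this preparation and library, those low L. zeae scores most likely indicate L. rhamnosus, which can be miscalled despite its many reference spectra.

First test the colonies with L. rhamnosus primers that exclude both relatives. Include an L. rhamnosus positive control and L. zeae, L. casei and L. paracasei negatives. Because evidence for this tendency is limited, confirm positives with an independent assay. Then build your qPCR around the confirmed species.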